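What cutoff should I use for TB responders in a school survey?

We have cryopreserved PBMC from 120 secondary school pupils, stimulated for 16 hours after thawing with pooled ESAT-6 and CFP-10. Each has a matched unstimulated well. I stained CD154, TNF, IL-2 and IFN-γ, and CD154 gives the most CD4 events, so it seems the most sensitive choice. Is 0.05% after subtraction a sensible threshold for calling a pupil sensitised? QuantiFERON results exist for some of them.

Many of those extra events may be non-specific. Overnight CD154 can remain positive after subtraction in many QuantiFERON-negative people and may barely change when they convert, whereas cytokine responses rise clearly. Switch your primary gate to CD4 cells positive for TNF, IL-2 or IFN-γ, and list CD154-only cells separately.

A fixed difference also ignores how high the background was. Suppose one pupil goes from 0.40% to 0.48% and another from 0.02% to 0.10%. Both clear your cutoff equally, but the ratios are 1.2 and 5.

Instead, give MIMOSA, a Bayesian mixture model, the cytokine-positive and total counts from each pair of wells. One-sided Fisher's tests with Benjamini–Hochberg correction will also serve. Pupils qualify when they meet both a false discovery rate of at most 1% and a stimulated-to-unstimulated ratio of at least three. Some faint true responses will fail.

Not every lab sees this CD154 problem, and its cause is unsettled. Plot both readouts by QuantiFERON status in your tested subset to find out how well each separates your own pupils.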